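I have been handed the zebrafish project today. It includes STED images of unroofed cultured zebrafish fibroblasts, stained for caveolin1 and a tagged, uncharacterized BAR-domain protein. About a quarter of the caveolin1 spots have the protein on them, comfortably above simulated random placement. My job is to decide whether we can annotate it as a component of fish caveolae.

What else would give me a quarter? A protein at the margins of clathrin coats could, because caveolae often sit against those margins and STED blurs across the gap. Random placement erases that relationship, so beating it tells me little. I cannot dismiss the protein either, since real partners may occupy only some caveolae.

I therefore need new coverslips with clathrin stained alongside the other two, using an antibody I have checked in fish. That will also show how common the adjacency is in these cells.

For each caveola, I will record whether candidate signal exceeds background within about 75 nm of its center, and how far away the nearest clathrin edge lies. Then I will compare positive fractions on either side of a 100–150 nm cutoff, shifting it because it is only a reasoned guess. I will score clathrin rims too, and run cavin1 and dynamin2 as caveolar and clathrin-associated benchmarks.

I will annotate the protein only if it follows isolated caveolae, above chance and dynamin2, and endogenous staining agrees.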